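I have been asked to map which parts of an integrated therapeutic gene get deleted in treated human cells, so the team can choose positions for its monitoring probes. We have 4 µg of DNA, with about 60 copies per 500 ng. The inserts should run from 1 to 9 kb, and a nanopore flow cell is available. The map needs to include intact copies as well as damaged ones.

Long templates can survive alongside short ones when PCR runs in brief, purified rounds. Compounding guessed efficiencies would wrongly push me into fractionating scarce DNA.

After six pre-amplification cycles and two adding unique molecular identifiers, I'll run four ten-cycle LongAmp rounds, extending for ten minutes at 65°C. Between rounds, I'll clean with 1.0× beads, elute in 30 µl and carry 10 µl into fresh mix.

Evidence is limited, so before mapping deletions I'll check deduplicated lengths against limiting dilution, fractionating only if long copies are missing.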